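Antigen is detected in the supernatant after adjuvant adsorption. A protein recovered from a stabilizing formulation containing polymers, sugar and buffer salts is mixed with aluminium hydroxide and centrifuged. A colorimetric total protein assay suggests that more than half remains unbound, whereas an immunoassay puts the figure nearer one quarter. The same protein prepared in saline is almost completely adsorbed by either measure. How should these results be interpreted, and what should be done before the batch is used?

The likeliest explanation is that the formulation is partly inhibiting adsorption and also inflating the colorimetric reading. One quarter unbound is the better working estimate, but hold the batch until that is checked.

Reducing sugars give false signal in BCA and Lowry assays, and some polymers, especially polypeptides, respond in protein assays themselves. Less likely, the immunoassay is reading low because polymer masks epitopes or the unbound protein is denatured, in which case the higher figure could be right.

To distinguish these, take antigen-free formulation through the same adsorption and spin. Test its supernatant in both assays, alone and spiked with known antigen, at two or three dilutions. Colour in the blank indicates interference, while immunoassay recovery below about 80% suggests masking. Also run the real supernatant on SDS-PAGE beside 25, 50 and 100% of the input, which estimates free antigen independently of either assay. A strong band despite a low immunoassay result and good spike recovery points to damaged protein.

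For the real adsorption shortfall, suspect phosphate, citrate or anionic polymer competing for the aluminium surface, followed by a shift in pH or ionic strength. Sugar is rarely responsible. Adding each component separately to the saline preparation should identify the cause.

Remove competing salts by exchange into 10 mM histidine or Tris with saline, at the pH that worked before. Large polymers usually need ion exchange or size exclusion. If cleanup is impractical, try twice the aluminium, provided the dose limit allows and comparison groups match. Mix for an hour and retest, including an adjuvant-free tube because precipitated protein looks adsorbed.

Use the batch once it meets your specification, or roughly matches the saline control in a comparative study. Simply discarding the supernatant would lower the dose.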